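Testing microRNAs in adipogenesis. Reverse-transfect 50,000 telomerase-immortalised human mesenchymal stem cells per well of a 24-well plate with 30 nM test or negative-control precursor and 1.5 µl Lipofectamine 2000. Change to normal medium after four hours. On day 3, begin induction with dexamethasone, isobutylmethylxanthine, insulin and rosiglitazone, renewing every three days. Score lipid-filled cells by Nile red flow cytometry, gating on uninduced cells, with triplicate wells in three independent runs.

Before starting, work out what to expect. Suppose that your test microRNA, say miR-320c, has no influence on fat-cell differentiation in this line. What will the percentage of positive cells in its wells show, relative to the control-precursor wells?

The cells receive a cationic lipid and synthetic RNA shortly before they are asked to differentiate. That treatment can stress them, reduce their density and shift the fraction that go on to accumulate fat. Could it make an inactive microRNA look active?

For that to happen, the burden would have to differ between test and control wells. Here both receive 30 nM precursor and 1.5 µl of Lipofectamine 2000, on the same number of cells, for the same four hours. Both then have about three days to recover before identical induction. Any general effect of transfection is therefore shared. It might move both groups away from the level in untransfected cells, but it will not separate them from each other.

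Expect the percentage of Nile red-positive cells in the miR-320c wells to be about the same as in the control-precursor wells, giving a test-to-control ratio near 1. Both should lie clearly above the uninduced cells used to set the gate, as lipid droplets develop over roughly one to two weeks.

The absolute percentage may vary appreciably between runs with passage number and confluence. Average the triplicate wells, compare test with control within each run, and treat the three runs as the independent replicates. Small differences in either direction are ordinary scatter, and there should be no consistent increase or decrease attributable to the microRNA.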